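To collect DNA fragments containing hydroxymethylcytosine, researchers capture them with an antibody. Yet such an antibody can, by an unknown mechanism, largely ignore the base when the facing strand is unmodified. Those sites are probably underrepresented in the catch.

To follow 3-O-sulfation of the polysaccharide heparan sulfate, researchers use antithrombin, which detects only some sulfated motifs. If a knockout abolishes its binding while a ligand still enters cells, the modification may be wrongly judged unnecessary. Either method lets an unseen variety pass for no target at all.

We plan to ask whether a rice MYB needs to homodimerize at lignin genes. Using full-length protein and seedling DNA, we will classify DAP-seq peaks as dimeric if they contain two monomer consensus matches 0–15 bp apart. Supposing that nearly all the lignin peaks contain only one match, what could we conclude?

The argument would dismiss a requirement because one narrow test is negative, although such tests are also negative for variants lacking the feature they recognize. Paired matches, like antithrombin binding, mark only part of the category. An apparently solitary match could be half of a dimeric site, inflating the monomer class.

We could conclude only that consensus pairs are scarce. When MYB subunits sit within about a base pair, one can favour a sequence unlike the monomer motif, and this may be the commonest dimeric site. Learn whole-dimer matrices from SELEX, leaving both halves free, and inspect lignin peaks with high dimer scores. Replace the informative bases in the matrix's altered half, which should sharply reduce matches. Then confirm dimer binding by gel shift against a single-site probe.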